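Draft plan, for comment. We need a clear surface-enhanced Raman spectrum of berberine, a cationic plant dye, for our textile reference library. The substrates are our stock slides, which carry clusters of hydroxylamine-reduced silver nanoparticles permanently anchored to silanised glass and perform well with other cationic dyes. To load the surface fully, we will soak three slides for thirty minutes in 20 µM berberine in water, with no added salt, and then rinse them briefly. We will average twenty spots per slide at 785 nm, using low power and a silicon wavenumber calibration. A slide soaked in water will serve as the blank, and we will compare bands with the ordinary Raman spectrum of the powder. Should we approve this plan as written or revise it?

Will berberine reach the silver and stay there without added salt? It carries a permanent positive charge, so adsorption should not depend on fine control of pH. I know that hydroxylamine-reduced silver normally has a negative surface, usually bearing chloride from its preparation, and these slides already work with other cationic dyes. That gives me good reason to expect binding.

My next thought is that 20 µM might be too much. In a free colloid, a cationic dye can neutralise the particles and change their aggregation, or precipitate them, so more dye can give less signal. Here the clusters are already formed and permanently anchored. The enhancing gaps should survive loading, and salt is not needed to create them, so I can drop both concerns.

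After thirty minutes I would have dye on the silver, some on the glass, and a film of solution. A brief rinse should remove mostly the film and loosely held material, leaving the adsorbed layer. Whatever remains on bare glass receives little enhancement. Close packing could tilt the molecules and alter relative intensities, but that would still be a valid surface spectrum of berberine under stated conditions.

Then the laser arrives. Berberine absorbs in the near ultraviolet and blue, so at 785 nm I lose molecular resonance, but I also avoid most fluorescence and photochemistry. Silver clusters can enhance well at that wavelength, and a well-loaded surface is just what a nonresonant molecule needs. Low power limits burning, while sixty spots over three slides should smooth out unusual hot spots.

Could I mistake something else for the dye? Bands from silane or preparation residues should show on the water-soaked slide, and the powder provides an independent check on identity. I would expect modest shifts and different intensities between the two spectra, without taking those as failure. The silicon calibration makes the positions usable in a library.

I think a clear, recognisable spectrum is very likely, and I see no change that would earn its cost. I would approve the plan as written.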